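Real allosteric pockets inside G protein-coupled receptors (GPCRs) can score below 16 probe clusters at their main FTMap hot spot, the druggability threshold for soluble proteins. A sizeable minority fall short, so rejecting pockets by that cutoff discards genuine sites. Practical experience is that some of these pockets bind potent ligands.

One possible cause is that competing sites and adjacent hot spots divide a limited supply of probes. Alternatively, some pockets may suit few probe types in a rigid, water-free structure, in which case ranking could miss them too.

Shortlist by rank within each structure. Known interior sites usually rank in the top three, although this approach has not been compared with the cutoff for false positives.

1. Run FTMap and its companion program FTSite on the seven-helix domain.
2. Keep pockets that contain a top-three FTMap hot spot, numbered 0 to 2, or match a top-three FTSite site.
3. In every pocket, sum the counts of hot spots with centers less than 5 Å apart, rerank, and add pockets that reach the top three. This helps at some known sites but is unproven for finding new ones.
4. Set aside orthosteric (natural-ligand) and lipid sites, which can rank first, and test the remaining candidates experimentally.

If your receptor or a close relative has a structure with a potent modulator, delete the modulator and map the receptor alongside a druggable soluble control. If the control misses 16, review your setup. If only the pocket does, the cutoff is unsafe, though the cause remains unknown. Reaching 16 does not validate the cutoff, because the same pocket can fail in another structure. Either way, use rank, adding another method if both programs leave the known pocket outside the top three.

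Low counts occur at intrahelical sites in mGlu5, mGlu1, CRF1 and M2, and at intracellular sites in CCR9 and modulator-free β2. Ranking recovers sites in classes A, B, C and F, mostly in crystal structures solved with the modulator bound, so do not assume equal success with other structures or predicted models. Both programs can miss the deep mGlu5 pocket and lipid-facing sites.

Keep the 16-cluster criterion for soluble globular proteins, and still pursue GPCR candidates that meet it. When an interior GPCR pocket falls short but ranks in the top three in either program, keep it and test it.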